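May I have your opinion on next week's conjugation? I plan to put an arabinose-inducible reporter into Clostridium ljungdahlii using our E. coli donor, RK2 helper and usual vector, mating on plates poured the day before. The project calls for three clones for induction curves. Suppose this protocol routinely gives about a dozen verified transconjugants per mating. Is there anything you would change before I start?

I would leave it as it is. There is a way to raise the yield of these matings, and it matters when they give too few clones or when a project needs a large collection. Fresh agar and large spreading volumes each reduce transconjugant numbers in helper-assisted transfers into C. ljungdahlii. Someone short of colonies should therefore spread about 100 µL of concentrated mixture on well-dried, anaerobic plates poured around two weeks earlier.

You need three clones, however, and a routine dozen covers that with plenty to spare. Additional colonies would not alter which experiment you run or what you learn from the induction curves. Waiting for plates to age would only delay the work to produce clones you would never use.

Pour the agar the day before as planned, and keep your normal culture amounts, spreading volume and selection. Pick enough colonies to allow for a spare or two, and verify them in your usual way. Then freeze your stocks and get on with the induction curves using three of them.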